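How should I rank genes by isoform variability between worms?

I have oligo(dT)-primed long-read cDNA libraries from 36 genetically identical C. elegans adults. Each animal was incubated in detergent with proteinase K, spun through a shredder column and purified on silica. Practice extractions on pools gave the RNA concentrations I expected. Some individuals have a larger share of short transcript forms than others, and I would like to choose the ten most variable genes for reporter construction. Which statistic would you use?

These reads arise when reverse transcriptase starts at a poly(A) tail and copies toward the 5′ end. A broken RNA gives a short copy, so uneven breakage among samples can resemble variable isoform use.

Your extraction makes that a real possibility. Warm detergent and proteinase K treatment can substantially degrade worm RNA, probably because nucleases act during slow lysis. Yield stays normal, and subsequent shredding and purification repair nothing.

Before ranking anything, plot cDNA lengths and gene-body coverage for each animal. If the worms rich in short forms lose 5′ coverage across many long genes, suspect damage and hold off on the reporters.

To confirm candidates, collect fresh worms and omit digestion entirely. Put each in 350 µL RLT with 1% beta-mercaptoethanol and a 5 mm steel bead, immediately mill twice for 2 minutes at 20–30 Hz, and purify the cleared liquid with RNeasy. Expect about as much RNA, in much better condition.

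Those settings need piloting, and the integrity evidence is limited to pools. Aim for an RNA Quality Number of at least 8 on triplicate 30-worm pools, then check individual coverage again before ranking.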